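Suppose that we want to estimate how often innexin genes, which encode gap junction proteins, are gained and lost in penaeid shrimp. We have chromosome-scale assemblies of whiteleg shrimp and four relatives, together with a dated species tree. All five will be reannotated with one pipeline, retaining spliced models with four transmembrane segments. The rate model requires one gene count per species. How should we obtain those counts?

Inconsistent annotation is the familiar hazard, but the shared pipeline addresses it.

Less obvious is the assumption that every extra sequence records an event in the family's own history. Where a gene sits inside a larger self-propagating unit, its abundance records the success of that unit instead.

In whiteleg shrimp, a large endogenous nimavirus carries intron-containing innexin genes, and relatives can hold very different amounts of the same virus. The model could therefore read a heavily colonized genome as a burst of duplication, and a lightly colonized one as loss. How much this would distort these five counts has to be measured.

A well-formed gene can still be a viral gene counted once per insertion, so establish the repeat around near-identical innexins before entering them. Align their flanks, build a consensus of the shared region, and extend it to both termini, aiming for three supporting loci throughout. Use protein profiles to look for viral polymerase, capsid and envelope genes. Map the consensus to all five assemblies, divide nonoverlapping matched length by consensus length, and compare the result with each species' number of near-identical innexins. Set aside confirmed viral copies and unresolved fragments, check the rest for allelism, and give the model those counts.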